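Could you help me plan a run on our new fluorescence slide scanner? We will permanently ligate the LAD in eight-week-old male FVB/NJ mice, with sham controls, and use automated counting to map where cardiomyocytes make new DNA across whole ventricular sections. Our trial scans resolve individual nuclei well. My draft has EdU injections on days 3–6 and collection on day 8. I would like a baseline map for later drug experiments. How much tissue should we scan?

Change the injection dates first, because no scanner can recover cells that were never labeled. EdU marks only cells replicating shortly after each dose. Interstitial cells are busiest in week one, but cardiomyocyte DNA synthesis in these mice peaks around days 12–15. Your draft would capture roughly a tenth of that peak or less.

1. Inject 200 µg EdU intraperitoneally daily on days 12–15, and harvest on day 17.
2. Cut five sections, 500 µm apart, starting at the ligature.
3. Hybridize a Tnnt2 intronic RNAscope probe, ideally with 20 probe pairs, and then develop the EdU. Have the software classify nuclei by this probe. Cytoplasmic muscle stains can make adjacent interstitial nuclei look like cardiomyocyte nuclei.
4. Outline the border, infarct and remote zones, including surviving muscle inside the infarct. For each, calculate 100 × double-positive nuclei / all probe-positive nuclei.
5. Expect only about 0.5% in the border and 2% in the infarct. Relative counting error with k positives is about 1/√k, so scan roughly 5,500 border or 1,300 infarct cardiomyocyte nuclei for 20% error. Each mouse is one replicate.
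6. Confirm that sham and remote cardiomyocytes are almost entirely negative. Labeled interstitial cells show that the EdU arrived. If they are the only positives around the infarct, reconsider the dates.
7. Before suggesting division, co-stain for phospho-histone H3 and look for condensed chromosomes. Scattered foci may mean only late G2.

The evidence for the exact peak is thin, and you can check it with staggered four-day windows across three weeks, holding the dose and delay to harvest constant. Run that pilot when you add a drug, since a shifted peak can look like a changed response, and whenever you change strain, sex, age or injury.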